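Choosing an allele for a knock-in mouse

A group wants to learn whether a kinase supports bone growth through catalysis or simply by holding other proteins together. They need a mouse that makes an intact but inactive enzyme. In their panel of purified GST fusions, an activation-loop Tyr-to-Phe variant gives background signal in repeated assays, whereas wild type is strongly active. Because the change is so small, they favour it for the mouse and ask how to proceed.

The animal experiment is interpretable only if the variant is inactive without GST. Should it regain activity in the mouse, normal bones would be misread as proof that catalysis is unnecessary. Fusion partners can affect a mutant while sparing wild type, so that one variant looks dead with GST and active with MBP. How often this happens is unknown, and repeating the GST assay cannot reveal it.

Before ordering animals, make the variant, wild type and an established kinase-dead control with both tags in parallel. Include cleaved, tag-free portions, although these may retain defects acquired during expression. Measure linear rates of self- and substrate phosphorylation at matched molarity. In each format, subtract the dead-control rate from both other rates and divide variant by wild type.

Advance the allele only if this ratio is near zero across formats and independent preparations. Disagreement beyond preparation scatter makes it a poor tool, and another inactivating allele should be validated instead. In the resulting mice, confirm normal protein abundance and loss of kinase activity before interpreting the skeleton.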